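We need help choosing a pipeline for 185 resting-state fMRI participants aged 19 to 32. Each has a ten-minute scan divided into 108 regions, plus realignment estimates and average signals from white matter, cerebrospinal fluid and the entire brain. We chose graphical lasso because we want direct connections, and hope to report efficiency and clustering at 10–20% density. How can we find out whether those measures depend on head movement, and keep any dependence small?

The key decision is to remove the entire-brain signal before estimating the networks. Graphical lasso by itself is prone to motion effects at about 5–25% density and is largely free of them only in denser graphs, so your range is exposed.

1. Clean each regional series of drift, white matter and cerebrospinal fluid signals, and 24 motion terms: the six realignment parameters, their values one frame earlier, and the squares of all twelve. Expect some motion dependence to persist even if you censor frames.

2. With g as the global signal, fit x = a + b·g + e region by region and supply e to graphical lasso. This helps either before or after temporal filtering. Do not substitute a 109th node carrying g. Although conditioning on it sounds like the same operation, it leaves motion relationships essentially untouched, whether g averages voxels or regions. Shrinkage of its edges is one unproven explanation.

3. Carry along a copy without global regression, which can distort differences between groups.

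4. Adjust each participant's penalty to hit common densities from about 2% to 50%. This equalizes edge counts but does not itself remove motion effects.

5. For both copies, correlate every metric with mean framewise displacement at every density. Resample participants with replacement, keeping their two results together, to get an interval for the difference in correlations. Should you try the extra node anyway, see whether it gains edges and whether regional edges change.

6. For any predictor you later study, fit metric ~ predictor + mean displacement + mean connectivity, using each person's average pairwise correlation for the last term. This controls motion better than adjusting edges beforehand, though it can absorb real effects that covary with movement.

The graphical lasso advice has a narrow evidence base, so give weight to your own step 5. Some remaining association may be neural.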